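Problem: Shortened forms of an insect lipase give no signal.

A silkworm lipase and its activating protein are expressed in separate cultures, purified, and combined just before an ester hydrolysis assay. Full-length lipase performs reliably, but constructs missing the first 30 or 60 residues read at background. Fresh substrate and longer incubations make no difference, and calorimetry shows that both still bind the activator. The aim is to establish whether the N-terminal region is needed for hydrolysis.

Co-express each shortened lipase with the activator before calling the missing region essential. Some partners appear to double as chaperones by masking an aggregation-prone patch. A complete enzyme may recover when its partner arrives late, whereas a truncated one may work only if the partner was present as it was made. Your positive control therefore validates mixing for full-length lipase only, and binding does not show that the others can recover.

1. Express every construct, including full length, together with the activator from compatible plasmids or one dual vector. Tag the lipase at its unaltered C-terminus.
2. Isolate the complexes by that tag, run gel filtration, and reject aggregated fractions. Resolve multiple stoichiometries by ion exchange, checking masses by light scattering if available.
3. Quantify both proteins against gel standards and assay at equal lipase concentration. Titrate in free activator until the rate levels off, because dilution can separate weak complexes.
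4. Under identical conditions, assay each lipase purified alone, with and without saturating activator.
5. Run activator alone and a co-expressed catalytically dead lipase to reveal contaminating esterases.
6. Calculate relative activity as the construct's initial rate per enzyme divided by that of full-length lipase from the same route. Determine substrate kinetics for anything active.

If both preparations work, the region is dispensable in vitro. If only the co-expressed one works, the region is unnecessary for hydrolysis and probably assists assembly or recovery from aggregation. If neither works despite a soluble, unaggregated complex, a true requirement is likely. If no activator co-purifies, investigate binding or folding.

Support for the chaperone explanation is thin. Test it by slowly heating the lipase with zero to two equivalents of activator while recording light scattering. The activator should delay aggregation, and an unrelated protein should not. A region that proves dispensable here may still matter in the insect.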